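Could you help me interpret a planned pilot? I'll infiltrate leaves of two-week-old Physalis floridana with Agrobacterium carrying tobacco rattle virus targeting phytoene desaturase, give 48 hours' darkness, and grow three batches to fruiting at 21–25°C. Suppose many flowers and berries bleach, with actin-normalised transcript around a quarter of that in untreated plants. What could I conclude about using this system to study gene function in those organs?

Let's follow the silencing from leaf to final number. Agrobacterium stays mostly where we put it, but the virus spreads into new growth, where its RNA is diced into small RNAs that target phytoene desaturase transcript. We could lose it along the way, through missed branches or fading infection over the weeks to fruiting. However, 21–25°C suits this virus, and many bleached flowers and berries would show that silencing arrived and lasted.

Next, less transcript means less enzyme, so phytoene accumulates, coloured carotenoids fall and unprotected chlorophyll is lost. Could infection alone mimic that, given our untreated comparator? Tobacco rattle virus usually causes mild symptoms, quite unlike white organs. When we extract RNA, any unsilenced tissue comes along too, which understates the knockdown. So would amplifying the viral insert, so we place our primers outside it. Finally we divide by actin, which would have to rise about fourfold to create our result. That is unlikely, and it wouldn't explain the bleaching.

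Now, could the virus or the bleaching disturb the organs we want to study? White leaves supply less sugar, and carotenoids are precursors of abscisic acid, so fruit size or seed behaviour might change. To undermine the pilot, though, the damage would have to stop us getting scorable organs, and we have many. The pigment-related costs also disappear when we swap in another target, leaving viral effects that a control vector can measure.

So we could conclude that seedling infiltration gives systemic silencing that persists into flowers and berries, with roughly 75% knockdown in the sampled tissue, making this a workable system for studying gene function there. For each new gene, we would confirm knockdown in the relevant tissue and compare phenotypes against virus carrying a neutral insert, remembering that partial silencing may leave some genes with enough activity to look normal.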